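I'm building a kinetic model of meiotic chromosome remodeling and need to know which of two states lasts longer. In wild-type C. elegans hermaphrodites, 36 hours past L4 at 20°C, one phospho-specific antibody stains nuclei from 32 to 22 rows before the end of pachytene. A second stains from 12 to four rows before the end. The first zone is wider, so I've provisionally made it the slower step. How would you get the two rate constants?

Convert each zone to a duration using its own speed, which here reverses your ranking. Nuclei advance about 1.2 rows per hour in early pachytene, 0.79 from 20 rows before the end, and 0.57 from 12 rows before it. A uniform row per hour makes late states look too brief.

Your first state lasts 10 ÷ 1.2, or about eight hours. Your second lasts 8 ÷ 0.57, or about 14. If the model defines each constant as the reciprocal of mean duration, use roughly 0.12 and 0.07 per hour. Where a zone crosses a regional boundary in an individual gonad, split it there and add the times.

The speeds come from sparse measurements, so check them before fixing the parameters. In age-matched H2B::Dendra2 worms, photoconvert three rows at the start of each zone and locate the red band's center about 10 hours later. Divide rows moved by hours elapsed, using at least five gonads per zone and biological replicates. Repeat this for any mutant that changes meiotic progression or ovulation.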